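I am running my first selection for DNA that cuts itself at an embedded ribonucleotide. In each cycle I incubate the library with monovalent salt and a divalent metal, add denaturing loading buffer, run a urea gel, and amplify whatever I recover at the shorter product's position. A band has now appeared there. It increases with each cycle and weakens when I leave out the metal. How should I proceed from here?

Mobility in a urea gel still depends on shape as well as length. Given cations from your reaction, certain guanine-rich strands form compact structures, probably quadruplexes, that survive 7 M urea. They can run with the product without being cut, and repeated excision can let them take over. Both enrichment and metal dependence fit that explanation as well as they fit catalysis. How often it happens has not been established, so test your pool now.

1. Elute the fast band, heat it free of salt, and rerun it promptly with size markers. Cleaved DNA stays short, while intact DNA moves back to full length.
2. Search for both pieces, preferably using a different label on each side of the cleavage site. Folded strands keep both labels in one band and release no small piece.
3. Make a version without the ribonucleotide and handle it your original way. Any fast band it produces is something other than RNA cleavage.

Whatever you find, change how you prepare every round.

1. Stop the reaction with twice as much EDTA as divalent metal. This also protects the RNA linkage during heating.
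2. Precipitate with ethanol and wash the pellet with 70% ethanol. Chelation leaves sodium behind, and sodium alone can support folding.
3. Redissolve in loading buffer containing 7 M urea and EDTA. Add no salt, including potassium, ammonium or lithium salts.
4. Have the gel ready, heat for five minutes at 90 °C, and load at once.

Take particular care over that last step. If salt remains, a substantial share of a susceptible sequence can refold in minutes, and most within an hour. A warm gel may not be hot enough to melt it again.

If the checks show scission, continue from your current pool. If they show mainly folded strands, go back to an early pool and select again with the new preparation.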